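Why might a powerful stimulus do almost nothing? Think of glioblastoma cells fed platelet lysate. The supplement can activate their interferon pathway unaided, so a compound that activates the same pathway probably has less room to show its effect.

Or think of a purified binding protein that its true ligand fails to stabilise against heat. Repeated dialysis can bring out the response, probably by releasing ligand acquired in the host. In both, the experimenter seems to have arrived second.

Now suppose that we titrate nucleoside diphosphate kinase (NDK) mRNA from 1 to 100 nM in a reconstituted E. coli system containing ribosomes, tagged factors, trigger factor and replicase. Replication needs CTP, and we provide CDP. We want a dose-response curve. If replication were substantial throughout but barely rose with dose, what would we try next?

Again we're adding something that the preparation could contain, and an existing supply flattens any dose curve. Our proteins and ribosomes, like that binding protein, have a history inside cells. They bring host NDK, so our lowest dose is really much higher, and we'd wrongly blame the message.

Before raising the dose, then, take out trigger factor. Its NDK activity can withstand stringent repurification, and translation doesn't depend on it. Next, give the remaining tagged proteins two stringent affinity passes. Wash the ribosomes twice with 0.33 M KCl and 1% Triton X-100, and return them to low salt. Accept some loss of protein yield, and repeat the titration, including zero mRNA.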